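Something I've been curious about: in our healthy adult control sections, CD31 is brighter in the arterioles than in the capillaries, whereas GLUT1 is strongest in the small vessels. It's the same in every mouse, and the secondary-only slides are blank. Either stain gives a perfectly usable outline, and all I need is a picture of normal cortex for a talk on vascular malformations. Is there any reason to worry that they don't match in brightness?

No, that's the normal pattern. CD31 is concentrated at endothelial junctions and often looks brighter in arterioles, while GLUT1 is the blood-brain barrier's glucose transporter and is particularly abundant in capillaries. Your consistent staining and blank controls fit with that.

For the talk, I'd use GLUT1 to show off the capillary bed, ideally as a maximum projection through 30 to 50 µm, with a scale bar. If the picture will sit beside a malformation, use CD31 for both, with matched settings, because GLUT1 can drop in abnormal vessels.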